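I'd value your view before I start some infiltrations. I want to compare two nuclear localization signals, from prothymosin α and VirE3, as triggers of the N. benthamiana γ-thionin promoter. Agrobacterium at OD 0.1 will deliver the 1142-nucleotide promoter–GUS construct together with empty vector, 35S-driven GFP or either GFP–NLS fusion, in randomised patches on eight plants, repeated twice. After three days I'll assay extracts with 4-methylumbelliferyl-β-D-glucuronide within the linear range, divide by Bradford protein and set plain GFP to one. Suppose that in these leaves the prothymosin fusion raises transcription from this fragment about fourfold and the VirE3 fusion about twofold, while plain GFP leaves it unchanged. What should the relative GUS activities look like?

Your assay responds to the 4-methylumbelliferone released by active GUS, so it reports the enzyme accumulated over three days per unit of protein. GUS is stable, and within the linear range it should follow a sustained change in transcription reasonably well. GFP contributes very little at roughly 365 nm excitation and 455 nm emission, and any constant extract fluorescence drops out when you measure a rate.

The main alternative source of signal is GUS made by Agrobacterium itself, if your reporter lacks an intron and the fragment permits some bacterial transcription. That would add a similar background to every patch and compress the ratios. It would have to equal the basal plant signal to turn fourfold and twofold into 2.5-fold and 1.5-fold, and even then the order would survive. With a low inoculum and a plant promoter, I would expect much less than that. Endogenous activity in these leaves is also normally low at neutral assay pH.

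Infiltration and the bacteria could themselves stimulate a defence promoter, but every patch receives that stimulus, and your supposed increases already apply to leaves in this state. Competition from a strong 35S construct could lower reporter output, but plain GFP shares that burden with both fusions, and the empty vector would expose it. If the localization signals did nothing, all four treatments would therefore sit near one, with no evident reason for the fusions alone to rise.

I would expect relative activities of about 1 for empty vector, 1 for plain GFP, 4 for the prothymosin fusion and 2 for the VirE3 fusion. The increases may be slightly smaller because some GUS is made before the fusions accumulate, but the ranking should hold. Go ahead as planned, using leaves of similar age and comparing each fusion with plain GFP on the same plant.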